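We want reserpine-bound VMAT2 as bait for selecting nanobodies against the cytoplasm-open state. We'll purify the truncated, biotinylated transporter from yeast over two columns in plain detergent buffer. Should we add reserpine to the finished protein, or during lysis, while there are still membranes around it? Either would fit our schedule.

One route asks a binding event in crude lysate to fix the protein's state for the rest of the preparation. An inhibitor's staying power in energized membranes can't promise that. If your bait ends up empty, it will probably face the lumen, and you could select nanobodies against the opposite conformation.

VMAT2 can indeed lack reserpine after early dosing and drug-free columns, for reasons unknown, though not every lab finds this. Nor would a heavier peak vouch for the bait, since early drug can recruit a yeast complex without leaving the site filled or making an oligomer. You might then select against yeast proteins too.

Dose the finished protein, because a proton gradient speeds reserpine binding but isn't required. Begin with 100 µM, in molar excess, for two hours on ice. The evidence for this recipe comes from host-associated VMAT2, so verify your own bait before selecting. Remove free drug with one size-exclusion run, then measure reserpine per transporter by LC-MS, against a detergent-only control.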